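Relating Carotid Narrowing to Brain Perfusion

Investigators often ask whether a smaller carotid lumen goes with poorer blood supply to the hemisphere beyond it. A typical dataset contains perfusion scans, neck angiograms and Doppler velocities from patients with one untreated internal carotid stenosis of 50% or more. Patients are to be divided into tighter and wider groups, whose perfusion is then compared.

Grouping by velocity alone puts some long, relatively open stenoses in the tighter group and distorts the perfusion comparison. Once lesions reach about 7 mm, greater length accompanies faster flow through the same area. Therefore, record the full length L in millimetres and group by approximate area in mm², calculated as 0.31 × L/(PSV − 2.02). Here PSV is peak-systolic velocity in m/s, and values near or below 2.02 are unusable. Not every laboratory finds this relationship, so verify the grouping against densitometric areas in a subset before analysing perfusion.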